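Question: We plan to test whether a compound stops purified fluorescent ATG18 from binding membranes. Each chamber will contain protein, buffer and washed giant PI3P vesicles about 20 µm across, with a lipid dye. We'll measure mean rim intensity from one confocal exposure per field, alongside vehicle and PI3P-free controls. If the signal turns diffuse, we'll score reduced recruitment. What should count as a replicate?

Best answer: Bleaching would be most people's worry, but single exposures make it negligible. Inferring no binding from no bright structure also gives me pause, since a readout with an extra hurdle loses true positives. A viable mycobacterial mutant can go unrecovered, for instance, possibly because it must also survive selection.

In roots, the hurdle is clustering. Autophagy proteins can look cytosolic while remaining in the membrane fraction, perhaps on tiny structures, so naming the blocked step takes fractionation and a separate ATG8 lipidation assay.

That ambiguity needs membranes too small to pick out. Yours are large and independently outlined, and even a uniform coat of protein registers at the rim. Losing that signal is the standard evidence for reduced binding.

Go ahead. Subtract local background, average the vesicles within each chamber, and treat independent vesicle preparations as replicates. Start with at least three, each split between compound and controls.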